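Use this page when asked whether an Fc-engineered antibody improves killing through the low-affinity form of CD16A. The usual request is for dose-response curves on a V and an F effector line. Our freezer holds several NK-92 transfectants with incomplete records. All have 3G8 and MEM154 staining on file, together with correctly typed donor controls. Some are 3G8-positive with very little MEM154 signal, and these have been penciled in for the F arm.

1. **Treat the penciled lines as undetermined at residue 158.** V transfectants can stain weakly with MEM154, probably because they display far less receptor than primary NK cells. Donor controls do not exclude this, and you could end up comparing V with V.
2. **Assign both arms by sequence before running curves.** Use verified construct sequences or, preferably, amplified cDNA covering residues 48 and 158. Include parental cells, which retain endogenous FCGR3A, and a reaction without reverse transcriptase to reveal DNA carryover. Deep-sequence co-transfected lines, since their variant proportions may be unequal.
3. **Choose lines with similar 3G8 staining.** Divide its geometric mean by the isotype's. Matching limits expression differences, but only approximately, because 3G8 somewhat favors V.
4. **Keep a V assignment even if MEM154 is faint.** The stain is informative only when verified V and F lines, matched for host, culture and 3G8 signal, separate reproducibly.
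5. **Now titrate both antibodies on both lines.** Do not infer identity from killing, because variants can perform alike at saturation and low-dose differences depend on the target.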